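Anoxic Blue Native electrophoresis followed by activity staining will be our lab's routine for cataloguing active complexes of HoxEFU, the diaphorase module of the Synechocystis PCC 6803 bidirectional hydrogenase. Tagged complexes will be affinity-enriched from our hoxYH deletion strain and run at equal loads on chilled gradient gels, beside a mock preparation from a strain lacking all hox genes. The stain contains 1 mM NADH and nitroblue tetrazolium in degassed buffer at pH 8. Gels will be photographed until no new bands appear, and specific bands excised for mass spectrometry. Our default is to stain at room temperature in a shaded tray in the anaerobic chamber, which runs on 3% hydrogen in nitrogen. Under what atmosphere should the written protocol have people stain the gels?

The feature of your chamber that could matter is the hydrogen. An active hydrogenase can use it to reduce tetrazolium, producing bands that owe nothing to NADH, and 3% is enough to support that. However, hydrogen activation requires the NiFe site in HoxH, and your strain lacks both HoxH and HoxY. The flavin and iron–sulfur clusters of HoxEFU cannot substitute for it. Nor does PCC 6803 have a separate uptake hydrogenase that might co-purify, so there is no enzyme in these preparations to feed electrons from hydrogen into the stain.

Could hydrogen reduce the dye by itself during a long incubation? At room temperature it needs a catalyst, and the chamber's palladium sits in the gas circulation, out of contact with your solution. Slow background reduction by NADH is possible, but shading limits the light-driven part, and the rest would give a diffuse haze that changing the gas would not cure. Other NADH-oxidising proteins could give real bands, but your hox-free mock and mass spectrometry address those.

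The opposite question is whether the stain needs oxygen, since some tetrazolium reduction proceeds through superoxide. A diaphorase can pass electrons directly to nitroblue tetrazolium, so that route is unnecessary. Air would instead introduce a competing electron acceptor and risk damaging the clusters while you wait for faint bands. Pure nitrogen or argon would avoid that, but would add handling just to remove a gas these complexes cannot use.

Keep your default, and have the protocol say to stain at room temperature in a shaded tray in the anaerobic chamber, under 3% hydrogen in nitrogen.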